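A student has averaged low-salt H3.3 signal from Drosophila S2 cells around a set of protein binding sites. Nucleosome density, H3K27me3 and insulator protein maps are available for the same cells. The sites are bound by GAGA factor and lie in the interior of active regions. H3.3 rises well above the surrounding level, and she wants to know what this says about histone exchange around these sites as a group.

A hasty conversion of H3.3 into exchange can get the direction wrong if nobody asks what class of site is involved. A simple model shows why the class matters.

Let nucleosomes be replaced at rate k, with a fraction f of replacements carrying H3.3, and let replication dilute the variant at rate g. The H3.3 fraction h then follows

dh/dt = k(f − h) − gh.

At steady state, h = fk/(k + g). The measured signal also depends on occupancy and on recovery in low salt. When those factors and f are comparable between positions, more H3.3 means larger k. When they differ enough, a slowly replaced position could give the higher signal.

A reversal does occur at dCTCF-bound edges of H3K27me3 domains, where H3.3 peaks while metabolic labeling of new histones falls below the neighboring level. Whether variant preference explains it is untested.

The student's sites, however, are GAGA factor sites inside active chromatin. In this class, H3.3 and labeling rise together, which is why it serves as a positive control for turnover. She can use the ordinary analysis.

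1. Center a window on each GAGA factor binding summit.
2. Normalize the H3.3 coverage to its input, using the same bins throughout.
3. Average across sites, and compare the enriched region with the flanks on both sides.
4. Plot nucleosome density alongside it, so that a nucleosome-free gap at the binding site is recognized as such.
5. Report H3.3 enrichment consistent with the elevated turnover known for GAGA factor sites.

She needs no new labeling experiment for that qualitative statement. Because f and recovery are unknown, the peak height does not supply a numerical rate, and the average does not describe every site. For the group as a whole, faster exchange is the right reading.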